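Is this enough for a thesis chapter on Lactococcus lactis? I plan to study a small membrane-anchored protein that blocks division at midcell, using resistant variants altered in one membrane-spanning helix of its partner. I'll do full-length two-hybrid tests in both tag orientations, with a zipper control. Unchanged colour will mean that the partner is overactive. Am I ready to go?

Best answer: Not yet, because you're inferring normal behaviour in the cell from a stand-in that stays positive. Whole-protein reporters can conceal the loss of an association at its real site, and the reason isn't understood.

The evidence is narrow, coming from one Bacillus inhibitor, whose recruitment can be abolished by helix substitutions that leave full-length colour unchanged. Should yours behave similarly, the chapter would claim overactivity for a recruitment defect, even with every control working.

Find out by imaging fluorescent inhibitor and a separate division marker in native-locus mutants. Count the rings containing inhibitor, and confirm comparable amounts of intact fusion. Then make truncations, and if a stable piece reaches midcell alone, retest binding with it alongside the full-length protein. Pursue overactivity if recruitment persists or the cells are short without inhibitor.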